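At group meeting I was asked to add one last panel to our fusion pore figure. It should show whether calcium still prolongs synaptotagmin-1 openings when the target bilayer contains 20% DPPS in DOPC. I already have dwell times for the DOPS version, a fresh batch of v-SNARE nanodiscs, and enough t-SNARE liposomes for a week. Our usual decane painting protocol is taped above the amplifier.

A quickly painted panel could credit DPPS with a calcium response from a membrane containing little of it, because DPPS hardly dissolves in decane. Substituting DOPS would erase the packing difference I am testing.

Instead, I will suspend the lipids in water at 30 mM, mix 5 µL with 1 µL of t-SNARE liposomes, and vacuum-dry that over the aperture for an hour. Then I will fill the cup, press buffer through the plug, fill the outer chamber, and reseal with plain decane on a brush. My DOPS panel needs repeating likewise.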